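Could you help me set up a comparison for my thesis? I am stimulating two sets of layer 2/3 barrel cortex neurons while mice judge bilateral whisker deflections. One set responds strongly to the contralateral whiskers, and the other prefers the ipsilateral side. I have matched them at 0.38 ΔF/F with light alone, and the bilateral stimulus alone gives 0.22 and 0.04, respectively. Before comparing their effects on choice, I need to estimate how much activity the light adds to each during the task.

Plan for unequal boosts, even though you matched the light responses. Well-driven contralateral cells should keep the whole 0.38 and reach the linear sum, 0.60, so apply no inhibition correction there. Ipsilateral-preferring cells, like untuned ones, lose around 0.1 during touch, so yours should gain only 0.28 and reach 0.32.

Confirm each cell's tuning on independent trials before averaging. Then mix light, whisker, combined and blank trials, and measure each set's boost as combined minus whisker-only. Use those measurements when interpreting choices, because my estimates come from a small evidence base.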